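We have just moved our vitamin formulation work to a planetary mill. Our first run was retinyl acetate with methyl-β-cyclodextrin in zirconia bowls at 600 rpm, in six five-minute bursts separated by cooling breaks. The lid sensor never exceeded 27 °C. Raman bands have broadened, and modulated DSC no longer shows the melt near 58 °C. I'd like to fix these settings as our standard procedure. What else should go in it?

Add a measurement of surviving vitamin before you approve any settings. Your sensor reads the bulk temperature and misses the momentary heating and shear at each contact. Retinyl acetate is fragile, and its decomposition could broaden bands and erase the melt just as complexation could.

1. Extract three fresh portions and an unprocessed blend, protected from light, and measure intact retinyl acetate by HPLC.
2. Express the result per gram of powder. Divide by the recipe value, corrected for moisture, to obtain recovery.
3. If it falls short, extract for longer and analyze bowl and ball rinses to separate sticking from probable degradation.
4. If substantial loss remains, compare spray-dried and freeze-dried preparations. If you have to use the planetary mill, reduce the speed and sample after each burst, looking for a point where crystallinity has gone but content holds.
5. Specify that the powder to dispense equals the required vitamin mass divided by that batch's measured loading.

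Losses can reach tens of percent, but the evidence is narrow and cannot predict your compound's behavior. Your own assay will settle it.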